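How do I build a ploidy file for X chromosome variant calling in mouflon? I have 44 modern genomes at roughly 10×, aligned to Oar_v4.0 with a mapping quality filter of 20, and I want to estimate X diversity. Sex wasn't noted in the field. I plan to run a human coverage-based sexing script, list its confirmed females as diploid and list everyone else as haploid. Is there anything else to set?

You would probably make most ewes haploid, erasing their heterozygous sites and distorting diversity. With this reference, the X-to-autosome coverage ratio runs near 0.74 in females and 0.42 in males, even at good depth, so females miss the human 0.80 threshold.

Plot your ratios first and set thresholds between the two clusters. Try diploid for a lower 95% confidence bound above 0.65, and haploid outside the pseudoautosomal region for an upper bound below 0.50. Omit unresolved animals. Those numbers are provisional, so make sure both fall within your gap.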